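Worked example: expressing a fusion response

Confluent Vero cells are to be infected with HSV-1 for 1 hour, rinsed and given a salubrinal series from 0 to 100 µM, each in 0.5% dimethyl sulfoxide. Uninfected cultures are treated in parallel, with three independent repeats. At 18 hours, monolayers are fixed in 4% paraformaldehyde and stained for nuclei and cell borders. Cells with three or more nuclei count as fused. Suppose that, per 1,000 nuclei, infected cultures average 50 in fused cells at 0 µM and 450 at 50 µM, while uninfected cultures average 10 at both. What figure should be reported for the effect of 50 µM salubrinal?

An infected Vero cell spends its first hour taking up virus, is briefly rinsed, and then sits in drug and solvent while it makes viral glycoproteins. Over the following hours these reach its surface, where it is already touching neighbours with which it can fuse. Fusion is effectively irreversible, and fixation in place preserves the accumulated result. Counting nuclei also means that a large syncytium is weighted by the number it contains.

Dimethyl sulfoxide could perturb those membranes throughout the incubation. However, every culture receives the same 0.5%, a level that Vero cells generally tolerate and far below those used to promote membrane fusion. Infected cultures with solvent alone reach only 5% fusion, so even if the solvent caused all of that, it could not explain 45%. It would have to interact strongly with salubrinal to distort the comparison, and nothing suggests that it does.

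The drug might instead produce multinucleated cells independently of infection, for example through failed division. Uninfected cultures remain at 1% with or without it, which dismisses that explanation.

The figure to report is an increase in nuclei within fused cells from 5% to 45% at 18 hours, which is 40 percentage points, or ninefold over the matched vehicle. Subtracting the 1% uninfected background gives 4% and 44%, leaving the same 40-point difference. The corresponding elevenfold ratio should be labelled as background-corrected if used. The 40-point increase is the best main figure because it is less sensitive to the small baseline.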